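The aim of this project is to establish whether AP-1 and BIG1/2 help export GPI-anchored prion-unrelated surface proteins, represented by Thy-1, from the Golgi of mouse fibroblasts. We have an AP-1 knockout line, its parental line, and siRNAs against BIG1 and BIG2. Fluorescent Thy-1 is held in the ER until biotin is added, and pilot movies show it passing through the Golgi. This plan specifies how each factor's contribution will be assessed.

The primary outcome will be the change in each perturbation's effect when microtubules are removed. Decay alone is insufficient, because cells lacking these factors can drain the Golgi through microtubule-dependent, apparently unsorted tubules.

1. Every perturbation and matched control will be run with and without 10 µM nocodazole, applied four hours before release and maintained. We will confirm that stacks scatter and controls still export.
2. We will image for two hours and mask all stacks with a Golgi marker. Arrival will be measured separately, since late arrival can imitate slow exit.
3. Declines will be fitted from the peak to F(t) = A·exp(−t/τ) + C. Traces without a decline will be reported as the fraction retained.
4. Within each independent experiment, we will calculate τ(perturbed)/τ(control) for both microtubule conditions. A consistently larger ratio in nocodazole will be taken to suggest a bypass. Knockdown is expected to delay export without blocking it.
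5. With microtubules intact, we will count cargo-bearing tubules and co-release VSVG. Shared tubules will suggest failed sorting even if τ is unchanged.
6. Rab11 labeling and high-resolution imaging will locate retained cargo, since recycling endosomes attached to stacks can fall within the mask.
7. Acute BIG1/2 inhibition will use cells carrying brefeldin-resistant GBF1, equivalent to human M832L, to prevent Golgi collapse. We will add 10 µM brefeldin A at release, with cycloheximide present. One arm will be washed at 60 minutes and fitted from the post-washout peak to test reversibility.

Evidence for this masking comes mainly from HeLa cells, and observations of cargo mixing are sparse, so steps 4 and 5 will test whether it occurs in mouse fibroblasts. Because nocodazole is nonphysiological, a defect under it will establish a role in microtubule-independent export without measuring the factor's share of normal traffic.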